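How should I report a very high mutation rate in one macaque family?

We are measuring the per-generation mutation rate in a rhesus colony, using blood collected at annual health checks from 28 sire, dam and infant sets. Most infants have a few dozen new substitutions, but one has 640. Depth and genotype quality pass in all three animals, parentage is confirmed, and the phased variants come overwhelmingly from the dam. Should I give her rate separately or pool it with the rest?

Best answer: Do neither until you have seen where those 640 sites lie. Your pipeline treats the dam's blood as a record of what she can transmit. If most of her blood cells descend from one that lost a chromosome segment, ordinary alleles on the missing copy will look new in her infant. They will phase to her, and her remaining copy can supply enough reads to pass your filters.

Count calls in windows along each chromosome. A real rate increase lifts counts throughout the genome, while this problem gives one tall block. Inside any block, compare her ratio of heterozygous to homozygous genotypes with the other adults. A collapsed ratio, with occasional reads carrying the infant's alleles, is the giveaway. Depth should dip with a deletion but can be normal with copy-neutral loss.

Next, exclude the block from both the count and the callable genome, and compare the rate with families of similar ages. If it matches, nothing suggests that her germline is unusual.

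This reasoning comes from human trios, and I don't know how often it applies in macaques. You can check with a non-blood sample from her, which should be heterozygous at those sites.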